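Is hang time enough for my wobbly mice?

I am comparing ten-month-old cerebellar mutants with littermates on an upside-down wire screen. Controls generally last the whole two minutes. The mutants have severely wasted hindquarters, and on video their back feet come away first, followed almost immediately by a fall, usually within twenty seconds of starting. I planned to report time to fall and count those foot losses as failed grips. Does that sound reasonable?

Use time to fall, and count those events as failed grips. That scoring becomes misleading when ataxic mice are still strong enough to cling with all four paws. Healthy animals then release their hindlimbs more often as they climb, and get penalised for it despite similar hang times.

Your mutants have severe wasting, and losing their footing leads straight to a fall, so the ordinary interpretation fits. Score the clips blind, compare latencies, and state how many animals reached the cutoff. Describe the result as impaired hanging ability, without attributing it specifically to coordination.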